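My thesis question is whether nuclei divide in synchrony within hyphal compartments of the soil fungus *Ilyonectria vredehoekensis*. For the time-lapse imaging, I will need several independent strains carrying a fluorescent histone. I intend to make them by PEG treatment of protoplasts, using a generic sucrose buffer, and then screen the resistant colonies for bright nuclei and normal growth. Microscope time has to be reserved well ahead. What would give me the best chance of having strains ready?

The biggest threat to your booking is the sucrose buffer. This fungus regenerates very well on sucrose, so your viability plates could look excellent while your selection plates stay empty. At 200 g/L, both sucrose and sorbitol give it scarcely any transformants. Mannitol at that concentration gives tens of times more, possibly by helping the protoplasts withstand PEG.

Prepare a buffer of 200 g/L mannitol, 50 mM calcium chloride and 50 mM Tris-Cl at pH 8.0. Use it both to suspend the cells and to make 40% PEG4000. Hold to that percentage, as going down to 20% or up to 60% removes nearly all the benefit. Chill 200 µL of protoplasts at 2 × 10⁷/mL with 10 µg plasmid for 30 minutes, slowly add 1 mL PEG solution, and keep on ice for 30 minutes more. Let them recover overnight in mannitol medium before selection.

A tube should supply about 10–40 candidates, some of which your screen will reject. Run two tubes in mannitol, and reserve the microscope for a date that allows time to purify the lines.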